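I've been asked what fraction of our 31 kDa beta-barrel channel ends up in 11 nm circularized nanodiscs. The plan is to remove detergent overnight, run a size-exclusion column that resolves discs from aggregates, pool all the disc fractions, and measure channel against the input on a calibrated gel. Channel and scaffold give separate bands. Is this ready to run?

The obvious worry is counting aggregated channel as incorporated, but the column removes it.

I do notice that I'm selecting particles by size, and size is a poor guide to contents when one component can substitute for another. With this channel, two-copy discs elute later than one-copy discs, even alongside one-copy discs from a smaller scaffold, probably because the extra barrel replaces lipid inside the fixed belt. Anyone naming the peaks by their order would swap them.

For that to hurt me, though, my answer would have to depend on which peak is which. All the disc fractions go into one tube, where each channel counts once, however it was packaged. I'll run the plan as written, and divide the channel in the pool by the amount put in.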